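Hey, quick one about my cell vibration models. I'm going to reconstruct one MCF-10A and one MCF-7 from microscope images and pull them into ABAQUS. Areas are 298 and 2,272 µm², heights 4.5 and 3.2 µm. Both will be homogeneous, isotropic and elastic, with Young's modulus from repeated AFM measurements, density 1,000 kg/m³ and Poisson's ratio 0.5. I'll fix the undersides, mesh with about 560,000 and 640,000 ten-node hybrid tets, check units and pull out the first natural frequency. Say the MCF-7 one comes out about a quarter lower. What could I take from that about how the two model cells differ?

Let's start with whether the meshes could make a gap that big. We have over half a million quadratic elements per cell, and the first mode is a smooth deformation that converges early. Even in the larger cell, elements should be roughly half a micron across or less, giving several through the height. Hybrid elements also handle the incompressibility. We'd expect discretization error of roughly a percent or less, nowhere near 25%.

Next, we might be tempted to say the MCF-7 rings lower because it's bigger. But the equivalent radii are about 10 and 27 µm, so both cells are wider than they are tall, and their whole undersides are fixed. The lowest mode should be mostly the top shearing over the base. For a thin layer, that frequency is about √(G/ρ)/(4h), with G = E/3 here. Extra area adds anchorage along with mass, so it largely cancels.

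Now we put in the heights. With equal moduli, the thinner MCF-7 would be higher by about 4.5/3.2, or 1.4 times. To land at 0.75 instead, we need a modulus ratio near (0.75/1.4)², or roughly 0.3. The real contours will shift that estimate, particularly for the more rounded MCF-10A, but we can compare it directly with your AFM inputs.

So we could take the quarter-lower frequency as a real difference between these two models, most likely meaning that the MCF-7's lower assigned stiffness outweighs its thinner shape. Since frequency scales exactly as √E here, dividing each frequency by the square root of its modulus isolates the geometric contribution without another run. That conclusion applies to these two idealized elastic cells, and it doesn't establish that living cells, damped by their own viscosity and the medium, would show distinct resonances.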